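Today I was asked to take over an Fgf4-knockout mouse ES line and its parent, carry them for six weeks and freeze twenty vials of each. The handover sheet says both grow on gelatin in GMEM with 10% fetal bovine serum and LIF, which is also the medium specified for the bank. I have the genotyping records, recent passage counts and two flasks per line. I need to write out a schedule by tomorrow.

Does this genotype need special handling? Fgf4-null cells can slow severely when kept for a long time in serum-free 2i+LIF. In that setting I would add 10% serum for maintenance and withdraw it at least a day before experiments. These flasks, however, contain serum already and will do so until freezing, so that concern does not apply.

I will keep the medium on the sheet, split according to the routine counts and work backwards from twenty vials to size the last expansion. Both lines can be frozen as usual while actively growing.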